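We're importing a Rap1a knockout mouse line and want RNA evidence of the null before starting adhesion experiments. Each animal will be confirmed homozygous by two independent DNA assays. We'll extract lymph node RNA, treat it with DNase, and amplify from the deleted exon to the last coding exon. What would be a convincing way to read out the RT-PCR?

A misgenotyped heterozygote would be most people's first concern, but your two DNA assays deal with that. Think instead about how you will recognise the product. If size is its only credential, anything else of that apparent size will be accepted too. People selecting self-cleaving DNA can end up collecting intact strands this way, because folding carries them to the cut product's gel position.

In your samples, the confusable material comes from two known Rap1a retrocopies, spliced messages that have re-entered the genome at other sites. Their products would suggest residual expression and cast doubt on perfectly good mice.

Since these copies are transcribed and include the exon you deleted, a real null can give a normal-length band that requires reverse transcriptase. Plan to assign it by sequence. Search the genome with the spliced Rap1a mRNA beforehand, and mark the bases that distinguish each intronless copy within your amplicon. Amplify wild-type and knockout samples with no-RT controls, then sequence several clones from each. Parental sequence should turn up in the wild type, while every knockout clone should match a retrocopy locus.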